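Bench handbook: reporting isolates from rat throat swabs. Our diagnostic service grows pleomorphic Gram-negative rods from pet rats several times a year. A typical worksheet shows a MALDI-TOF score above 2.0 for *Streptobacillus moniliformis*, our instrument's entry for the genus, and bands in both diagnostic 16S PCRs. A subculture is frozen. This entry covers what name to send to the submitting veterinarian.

1. Check the library's species list. If close relatives are missing, report "*Streptobacillus* sp." and note the presumptive species. A sister species can share enough peaks and primer sites to pass all three tests, even when distant relatives clearly fail.
2. Compare nearly complete 16S, including the variable first 300 bases, with type strains. Expect about 99.8% identity or more, since sisters can exceed 98%.
3. Build a bootstrapped maximum-likelihood tree from aligned, concatenated *groEL*, *recA* and *gyrB*, including type strains and confirmed isolates. Name the species only within its cluster, because a neighbouring branch may be another species.
4. Resolve doubts by calculating average nucleotide identity against the type strain in both directions. The boundary is 95–96%. Biochemistry cannot decide this reliably.
5. Add confirmed spectra to the library so that relatives compete for the match.

Evidence for false matches is thin and laboratories' results are mixed, so this may not apply everywhere. Check that the nearest relative separates in our scores and spectral dendrogram before trusting routine calls.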